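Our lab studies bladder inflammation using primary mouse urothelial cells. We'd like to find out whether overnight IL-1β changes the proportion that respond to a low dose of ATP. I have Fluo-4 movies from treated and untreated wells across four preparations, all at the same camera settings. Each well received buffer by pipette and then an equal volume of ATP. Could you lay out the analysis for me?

A quick analysis could report that IL-1β reduces ATP responsiveness when it actually increases it. Urothelial cells can sense fluid movement. If treatment strengthens that reaction, the buffer recording contains real calcium signals, and a threshold calculated from it rises enough to reject ATP responders. The essential safeguard is to limit that rise, in steps 3 and 4.

1. Confirm that both additions used identical pipetting and that signals recovered between them. Use about 10 seconds of baseline and 35 seconds after each addition, provided this captures your peaks.
2. For every cell and addition, subtract the immediately preceding baseline from the smoothed peak to obtain ΔF.
3. Before comparing groups, pool untreated buffer values from all preparations. Fix a single boundary, C, above the noise cluster and below clear ATP responses.
4. Using all cells in each well, calculate **cutoff = min(mean buffer ΔF + 3 × SD of buffer ΔF, C)**.
5. Report the percentage whose ATP ΔF exceeds their well's cutoff.
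6. Report separately the percentage whose buffer ΔF exceeds C. A threshold built from those same responses would conceal this mechanical sensitivity.
7. Plot buffer amplitudes and uncapped cutoffs by treatment. A high tail and frequent capping after IL-1β suggest real buffer responses. Inspect the traces too, because capping a technically noisy well creates false positives.
8. Repeat the comparison with plausible higher and lower values of C.
9. ATP delivery also moves fluid, so mechanical responders may inflate your count. Reanalyze the buffer-negative cells, recognizing that they are a selected population, and confirm specificity with a suitable purinergic antagonist.

Support for this rule comes from one neuronal culture system, and it may not be optimal for urothelium. Check that your histograms separate noise from real responses. If they overlap heavily, the rule is unsuitable.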